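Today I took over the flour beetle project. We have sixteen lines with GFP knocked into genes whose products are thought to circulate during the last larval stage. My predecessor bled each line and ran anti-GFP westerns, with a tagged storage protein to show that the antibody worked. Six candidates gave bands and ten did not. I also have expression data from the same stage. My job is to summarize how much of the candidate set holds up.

Before judging anything, I need to blot at least five proteins already known to circulate in beetles, tagged the way our candidates are. They should include scarce and processed proteins of various sizes. The storage protein is too easy a target to tell me how often poor secretion, tag cleavage or background hides something real. Losing half is plausible, but there is little evidence to borrow, so I need our own figure.

I'll keep bleeding, loading and scoring identical, with untagged beetles for background and an intracellular GFP line for leakage. Controls that stay blank remain in the denominator. If all are blank, I'll troubleshoot first.

With k detected out of n, my sensitivity is k/n. Its 95% Wilson interval is [k + 1.92 ± 1.96√(k(n − k)/n + 0.96)]/(n + 3.84), which will be wide. I'll set our six against 16 × k/n. A close match would fit a sound list without confirming any of the missing ten.

It is tempting to write off the strongly expressed blanks, but RNA may not predict visibility. I'll compare detected and undetected lines with a Mann–Whitney test and meanwhile label all ten inconclusive.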